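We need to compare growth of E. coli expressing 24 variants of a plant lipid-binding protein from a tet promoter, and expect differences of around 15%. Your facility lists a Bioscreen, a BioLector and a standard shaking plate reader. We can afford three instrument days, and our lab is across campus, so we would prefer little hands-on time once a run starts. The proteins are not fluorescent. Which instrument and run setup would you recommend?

I recommend the Bioscreen, with three independent runs of one day each. Its two 100-well plates hold all 24 variants, induced and uninduced, in triplicate, and it needs no attention after loading. That should resolve a 15% difference if variation between runs is around 5% or less.

1. For each run, start overnights from fresh, separate colonies of every variant, the empty vector and your reference protein. These 26 strains take 156 wells, leaving room for blanks and extra reference wells.
2. Dilute 1:100 into LB with antibiotic and grow without aTc to a common induction density, chosen as below. Inducing at inoculation can slow cells carrying even an empty tet vector, masking your proteins' effects.
3. Load 200 µL per well, adding aTc or matching solvent as you load so nobody has to return. Keep solvent at or below 0.1% and carry the aTc over in foil, as it is light sensitive.
4. Spread each strain's replicates over both plates and change positions between runs.
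5. Run at 37 °C, or your usual expression temperature, with continuous shaking and 600 nm readings every 10 minutes for 18 to 20 hours.
6. Subtract blanks, correct for nonlinearity at high OD with a dilution series, and calculate doublings over a fixed period after induction, such as two hours. Compare each variant's induced minus uninduced value with the reference and empty vector. Average the triplicates and treat the three days as your replicates.

Before booking, try 0, 10, 50 and 200 ng/mL aTc on the empty vector, the reference and two or three variants in your own lab. Safe timing may vary with vector and host, so induce at OD600 0.1, 0.25 and 0.5. Take the earliest that leaves the empty vector unaffected, as late induction leaves few doublings to resolve 15%. Choose a dose that slows the variants moderately, since variants that all stall cannot be ranked. Check expression by gel or blot too, because a fast grower may simply make less protein.

The BioLector is better if you need good aeration or expect differences at high density, but its standard 48 wells cannot hold your full comparison with controls. The plate reader is a reasonable fallback, with fewer replicates per day and more evaporation at the edges.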